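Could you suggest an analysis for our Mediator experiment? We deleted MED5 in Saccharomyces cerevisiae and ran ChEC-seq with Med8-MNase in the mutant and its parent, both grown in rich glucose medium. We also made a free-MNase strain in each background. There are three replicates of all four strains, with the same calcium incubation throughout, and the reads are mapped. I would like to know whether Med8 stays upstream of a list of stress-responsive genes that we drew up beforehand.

Before dividing Med8 by its matched control, find out whether the deletion changed that control. Free MNase is expressed from a promoter that may respond to the mutation, and it may also cut the mutant's chromatin more readily. Depth scaling need not remove these effects. A doubled control signal lowers log2 enrichment by one, exactly as if half the Med8 had gone.

Run a western blot for the fusion and free MNase in both backgrounds, and overlay the depth-scaled control tracks. If either shows a difference, take your denominator from the same library as your numerator. Use transcription end sites (TESs), which are nucleosome-depleted, should lack Mediator, and share the upstream regions' enzyme dose.

1. Sum each gene's signal over the 500 bp upstream of its transcription start site, respecting strand. Call this U.
2. Sum the 500 bp centered on its TES to get T.
3. Express both as counts per million and average the replicates that agree. Set a minimum T where replicate ratios become unstable.
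4. Compute E = log2(U/T) for all four strains.
5. For Med8, compute D = E(mutant) − E(parent).
6. Plot the free-MNase E values beside those of Med8, without dividing or subtracting.
7. Compare E between genotypes across your stress genes with a Wilcoxon rank-sum test.
8. Repeat without TES windows that overlap a neighbor's bound upstream region.

Free MNase should score low and alike in both backgrounds, with parental Med8 clearly above it. A negative D then suggests reduced enrichment, but a control that shifts just as far prevents that conclusion.

Do not use this ratio if Med8 binds gene ends or the deletion selectively changes their accessibility. It does not give absolute occupancy, it can miss small changes or losses of a weakly cutting fusion, and a drop is ambiguous if the fusion is less abundant. Evidence for the approach is limited, so keep to gene sets and confirm your main result by ChIP or by rapid depletion that leaves fusion levels unchanged.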